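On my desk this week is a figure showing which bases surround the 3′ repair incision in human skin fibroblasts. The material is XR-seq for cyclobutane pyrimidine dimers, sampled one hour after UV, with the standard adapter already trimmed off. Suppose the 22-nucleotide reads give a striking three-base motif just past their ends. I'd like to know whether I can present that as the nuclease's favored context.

A rushed figure could credit the nuclease with my adapter's sequence. Short reads in these libraries sit just ahead of genomic matches to the 3′ adapter's first three bases far more than chance allows, most likely from mispriming and then trimming.

I need to pull the next three reference bases after every read, respecting strand, and drop each read whose flank matches that adapter triplet. This goes for all lengths, including those well above 22. It clears much of the artifact, though some lingers. I'll make the figure only from what passes.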